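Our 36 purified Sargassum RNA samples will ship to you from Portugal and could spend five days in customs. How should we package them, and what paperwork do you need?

With a possible five-day hold, I would send the RNA dried in stabilisation tubes, such as RNAstable or GenTegra RNA, at ambient temperature. Dry it completely according to the manufacturer's instructions and seal the tubes in a foil bag with desiccant. Tell us the original volumes so that we can rehydrate them correctly.

If you prefer frozen shipment, use labelled screw-cap tubes in a bagged cryobox, surrounded by 15 to 20 kg of dry ice in a thick-walled, vented polystyrene shipper. Choose a courier that replenishes ice during customs holds. The box needs UN1845 marking, a Class 9 label and the net dry ice weight. Another option is RNA precipitated with 0.1 volume of 3 M sodium acetate and 2.5 volumes of ethanol, which tolerates warming well, although the ethanol must be declared.

Please email these before dispatch, and attach the customs documents outside the box:

- We need a sample sheet listing tube IDs, species, concentrations, volumes, buffer, extraction method, DNase treatment and any integrity traces.
- Include three signed copies of a pro forma invoice with a realistic nominal value, both parties' contact details and any required EORI or tax numbers. Describe the contents as "Purified RNA from Sargassum seaweed, non-infectious, for research only, not for resale."
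- Add a signed declaration on institutional letterhead confirming that the samples contain no viable organisms or animal material.
- Provide the collection location and any collection permits, Nagoya Protocol documents or material transfer agreement that apply. The Azores have their own access rules, so check if you collected there.

Before booking, have the courier's broker confirm the tariff code and whether an import permit is required, and wait for us to confirm the delivery address and date. Ship on a Monday, avoid public holidays and send us the tracking number. Keep an aliquot of every sample at −80°C, so that a lost parcel only costs you a second shipment.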